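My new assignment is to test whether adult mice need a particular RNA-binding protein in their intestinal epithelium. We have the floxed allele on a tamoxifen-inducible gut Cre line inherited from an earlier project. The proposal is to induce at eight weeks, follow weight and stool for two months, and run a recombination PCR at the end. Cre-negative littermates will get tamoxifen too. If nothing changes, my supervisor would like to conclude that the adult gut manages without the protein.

The routine would be to induce, see a deletion band and trust the weights, but the band only tells me that some cells recombined. If stretches of crypts escape, I could spend two months weighing mice that still have plenty of the protein.

I know this problem from Lsd1 in mouse intestine. Lifelong, complete deletion with Villin-Cre JAX 021504 gives poor weight gain and usually diarrhea, while the constitutive Robine line can leave patches and yield mice that look fine. I shouldn't confuse that line with the inducible Robine Villin-CreERT2, which deletes Lsd1 completely in adults and slows their weight gain. Whether patches would conceal an effect of my gene isn't established, and my allele may recombine with a different efficiency, so I need to look for myself.

First I will find out exactly which Cre allele we inherited, before breeding a cohort on it.

Next comes the step everything rests on. I will induce a few animals and stain sections of small intestine and colon for the protein, with tamoxifen-treated Cre-negative littermates alongside. I will go along the tissue looking for patches of crypts that remain positive, and do the same for the experimental mice at the endpoint.

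If there are patches, the most I can say about a healthy mouse is that it tolerates partial loss. I would then need another driver, and the Robine Villin-CreERT2 is a candidate to put through the same staining if it isn't what we already have.

Labs differ in what they find, so I will also check whether the driver matters here. That means small cohorts with our line and a fully deleting one, induced side by side, each with its own littermates, and followed for weight and stool. A deficit in just one would tell me it does.

The full experiment goes to a line that leaves no positive crypts after induction.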